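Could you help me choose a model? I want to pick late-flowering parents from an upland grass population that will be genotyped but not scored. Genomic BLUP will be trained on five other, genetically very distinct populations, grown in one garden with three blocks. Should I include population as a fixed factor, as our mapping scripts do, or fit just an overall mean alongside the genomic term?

Consider what happens to differences between groups when all your information must be borrowed from other groups. Giving each its own free mean takes those differences out of the evidence, including any part produced by the very causes you want to estimate.

Your five populations may differ in flowering partly through alleles that also segregate among the upland plants. The factor would absorb that contrast, and no upland records could make up for it. It looks as though it should merely shift all candidates equally, yet it can worsen their order, probably through this lost information. You would then pass over some of your latest-flowering parents.

Start with the overall mean alone. Adjust for blocks while preserving population differences, build the relationship matrix across all six populations, and rank on predicted genetic values. Don't swap in fixed principal components untested, since they occasionally cost far more than the factor.

The penalty isn't found by every lab, so measure it in your material. Random cross-validation can conceal it by keeping every population in training. Instead, train on four populations, score accuracy within the fifth, and rotate. Compare both mean and worst losses, and accept the factor only if it helps consistently.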